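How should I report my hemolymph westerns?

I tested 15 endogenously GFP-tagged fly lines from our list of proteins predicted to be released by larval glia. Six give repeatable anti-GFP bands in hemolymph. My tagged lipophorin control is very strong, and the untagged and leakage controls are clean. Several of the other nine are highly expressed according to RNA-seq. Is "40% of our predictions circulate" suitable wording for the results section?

Write "six were detected and nine were inconclusive." These blots can overlook half or more of real circulating proteins, and abundant lipophorin won't reveal that. Run five or more known hemolymph proteins with similar endogenous tags, covering your candidates' abundances, sizes and processing, under identical conditions. Calculate the fraction detected, leaving failures in the denominator, and multiply by 15. That is roughly how many bands you would expect if every prediction were right, so compare your six with it. Strong RNA expression doesn't make a blank decisive, since tags can block secretion or get clipped off.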